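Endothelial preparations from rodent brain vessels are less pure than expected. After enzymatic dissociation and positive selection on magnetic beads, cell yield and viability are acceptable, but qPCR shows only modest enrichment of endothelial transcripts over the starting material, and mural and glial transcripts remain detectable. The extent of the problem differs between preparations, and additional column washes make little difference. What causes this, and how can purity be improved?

The likeliest cause is incomplete dissociation. Pericytes and astrocyte endfeet stay attached to endothelium and ride through selection, so washing cannot remove them. Stain the bound fraction for nuclei, CD31 and PDGFRβ to distinguish mixed fragments from free contaminants.

For fragments, try a longer or second collagenase/dispase digest with DNase and gentle trituration, checking that your selection epitope survives. Standardise tissue load and strain at 30 µm. Free contaminants suggest nonspecific capture, so remove myelin and dead cells, block Fc receptors and titrate the beads. If you select with Griffonia lectin, check it against CD31, since in rat arteriole Liberase/trypsin digests it can bind smooth muscle instead, though this varies between labs.

If that fails, sort CD31-positive singlets negative for CD45 and PDGFRβ, or, for cultures, use 4 µg/ml puromycin for two days.

Isolated vessels are already rich in endothelium, so expect only modest enrichment over them and judge purity by Pdgfrb, Acta2 and Aqp4 depletion.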